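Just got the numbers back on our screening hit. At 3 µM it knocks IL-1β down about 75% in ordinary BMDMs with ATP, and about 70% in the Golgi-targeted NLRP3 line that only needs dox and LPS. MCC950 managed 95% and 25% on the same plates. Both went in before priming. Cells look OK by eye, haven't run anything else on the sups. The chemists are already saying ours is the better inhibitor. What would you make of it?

The gap probably says more about the Golgi line than about which inhibitor is better. Fusions that cluster and signal without a trigger can resist MCC950 even when it goes in first, probably because clustering loosens the closed NACHT conformation that it holds. Other NLRP3 inhibitors can still work, so check for puncta and run CY-09 (1.5 to 6 µM) or oridonin (0.5 to 2.5 µM) as fairer comparators.

Your hit probably has a different mechanism, but you haven't yet shown that it inhibits NLRP3. In order, I'd consider these explanations:

1. It blocks priming. Run TNF and IL-6 on your saved supernatants first. MCC950 should spare both, so a drop points to TLR4 signalling, NF-κB or general suppression. Blot lysates for pro-IL-1β and NLRP3, which also checks for reduced dox induction.
2. It is toxic, which is easy to miss by eye. Measure LDH and ATP-based viability with compound alone over the same exposure.
3. It acts downstream, on ASC, caspase-1 or gasdermin D. It should then also inhibit AIM2 activation by transfected poly(dA:dT).
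4. It inhibits NLRP3 differently from MCC950, which would be interesting if the other checks come back clean.

The deciding experiment is to prime BMDMs for three hours, add compound for 30 minutes, then trigger with ATP or nigericin, alongside addition before LPS. Run both compounds from about 1 nM to 10 µM. A selective inhibitor should still work after priming and reduce ASC specks while sparing TNF and AIM2.

I'd tell the chemists that one concentration can't rank compounds, and that MCC950 still won in ordinary BMDMs.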